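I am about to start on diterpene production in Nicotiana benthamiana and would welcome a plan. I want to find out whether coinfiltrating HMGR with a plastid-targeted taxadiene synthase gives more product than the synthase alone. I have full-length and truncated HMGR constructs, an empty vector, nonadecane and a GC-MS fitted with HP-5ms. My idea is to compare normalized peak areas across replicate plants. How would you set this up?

Give each HMGR construct a treatment of its own, without synthase, alongside synthase alone and the combinations. Both forms, the truncated one especially, raise a native compound that almost coincides with taxadiene and has m/z 272, 257, 122 and 107 in common with it. Your proposed comparison would count this as product.

Infiltrate all groups identically, harvest at five days and extract in hexane with nonadecane. Inject 1 μl splitless with helium at 1.0 ml/min. Use 80 °C for 2 minutes, then 10 °C/min to 200 °C with a 10-minute hold, and scan m/z 30–300.

Taxadiene should appear near 18.8 minutes. Look just before it for the native compound's additional ions, 218, 203, 175 and 147. Routine integration is valid when the HMGR-only run lacks that compound and the combination's spectrum matches taxadiene across the peak.

Failing that, combine synthase-only and HMGR-only extracts and see whether a different temperature program or column separates them. Compare yields once the peaks are apart, and call the effect undetermined if they stay merged.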